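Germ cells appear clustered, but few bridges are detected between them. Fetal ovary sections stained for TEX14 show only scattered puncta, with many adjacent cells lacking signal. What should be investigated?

First check whether you are undersampling the bridges. They are only about a micrometer across, so a thin section or single optical plane misses most of them. Scattered puncta can also be normal, since a cyst has at most about one bridge per cell and neighboring cells may belong to different cysts. Image 30 to 50 µm sections or whole mounts with a 60x or 63x oil objective and 0.3 µm z-steps, adding DDX4 and a membrane marker. Score only cells fully inside the stack.

Weak staining is the next possibility. Run adult testis alongside, where TEX14 rings should be obvious, and include a no-primary control. If the testis is also poor, titrate the antibody and try citrate retrieval at pH 6 or shorter fixation, such as 2 hours in 4% paraformaldehyde. If signal fades with depth, extend permeabilization and incubate in primary for two days.

The most informative single test is a RacGAP1 or MKLP1 co-stain. TEX14 accumulates after bridges form, so in mouse ovaries it can miss roughly half at E12.5 even with good staining, while labeling most by E14.5. Count RacGAP1 rings joining two germ cells and score TEX14 separately as maturity. Confirm each position in 3D, since midbodies and their remnants also carry RacGAP1 and MKLP1. Many rings lacking TEX14 at E14.5 point more toward a detection problem.

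If both markers remain sparse in well-stained stacks, consider age and genotype. Cysts fragment and reaggregate during fetal life, and bridges decline toward birth, so compare with wild-type ovaries at about E14.5. Before claiming that connections have been lost, confirm it by electron microscopy, ideally on serial sections, since cells can remain joined through wider membrane gaps.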